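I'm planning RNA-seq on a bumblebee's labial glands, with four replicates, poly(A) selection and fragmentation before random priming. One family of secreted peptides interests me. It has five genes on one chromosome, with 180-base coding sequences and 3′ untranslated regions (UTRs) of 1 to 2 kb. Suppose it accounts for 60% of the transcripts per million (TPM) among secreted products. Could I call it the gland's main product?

Not from that alone. You would be converting everything assigned to those genes into one thing, peptide-coding RNA. Such bookkeeping runs high whenever something else enters the account. Exercise physiologists meet it when they treat all fluid not lost in urine as retained, and so credit a drink with water that left in stool.

Here the uninvited entry would be UTR reads. Some ant peptide genes have so many, relative to their coding reads, that whole-transcript TPM makes minor products look dominant. The cause is unknown, and in your bee it is only a possibility. Still, one or two such genes could supply much of that 60%.

Recalculate the share using depth over verified coding sequences alone, for all genes, and group any paralogues that reads cannot distinguish. Then inspect each family member's coverage. Compare its UTR-to-coding depth ratio with those of similarly long transcripts, since a library-wide 3′ excess suggests degradation with poly(A) selection. If the family still leads, with reads across the mature peptides, report that it dominates the coding RNA for secreted products, and test the secretion by mass spectrometry.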